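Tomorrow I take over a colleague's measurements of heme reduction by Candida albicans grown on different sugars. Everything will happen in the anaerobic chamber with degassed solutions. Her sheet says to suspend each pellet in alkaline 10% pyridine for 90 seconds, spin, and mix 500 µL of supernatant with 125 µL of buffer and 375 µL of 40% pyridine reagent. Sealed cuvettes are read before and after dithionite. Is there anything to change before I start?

The 40% bottle catches my eye, since extracting C. albicans pellets at that strength makes the ferrous reading creep up and exaggerates reduction. But on this sheet the pellet only meets 10%. The stronger reagent goes into supernatant already separated from the cells, and 375 µL in a total of 1,000 µL contributes 15% pyridine. The extract supplies another 5%, making the ordinary 20% for reading. I'll follow her sheet as written and calculate percent reduced as 100 times the corrected A557 before dithionite divided by that after.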